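What never reaches the instrument? Microbiologists gauge bacterial films by staining them, then dissolving the stain in ethanol and reading its colour. Some treated films surrender a smaller share of their dye, perhaps because they are denser, and a true increase goes unseen.

Cell biologists face a related difficulty when purifying chromosomes. Those deprived of condensin, which compacts them, go missing more often than normal ones, probably because they are delicate. Their proteins then seem scarce. Both measurements mistake uneven recovery for biology.

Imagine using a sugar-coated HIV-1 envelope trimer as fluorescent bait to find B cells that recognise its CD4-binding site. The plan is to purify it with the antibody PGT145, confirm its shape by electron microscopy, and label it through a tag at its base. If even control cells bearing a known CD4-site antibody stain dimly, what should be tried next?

The bait is also the survivor of a selective recovery. Trimers that PGT145 misses resemble the undissolved dye and the lost chromosomes, and they may be the better bait. Dim staining could lead to a needless redesign. A second extraction rescues dye, but these molecules never stuck, so they need a different column.

PGT145 holds the trimer's apex, yet selecting there can change binding elsewhere, probably because it favours certain sugar patterns. In one clade C trimer, CD4-site and V3-glycan binding are lower than after purification with PGT151 or 2G12, though all look native.

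Since other strains may differ, divide a single harvest among those three columns and finish each identically. Compare the major antibody sites using equal trimer loads on a binding sensor, then remake the bait from the preparation with the best CD4-site binding.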